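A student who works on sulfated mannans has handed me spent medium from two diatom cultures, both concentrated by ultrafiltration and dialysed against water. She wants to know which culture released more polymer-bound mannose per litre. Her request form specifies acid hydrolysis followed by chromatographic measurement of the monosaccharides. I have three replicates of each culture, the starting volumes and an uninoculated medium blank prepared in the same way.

Dialysed diatom concentrate makes me pause, because mannan-degrading enzymes can fail completely on it. Other retained polymers may inhibit them, and an enzymatic negative means little until the mannan has been enriched by anion exchange.

Her form, however, specifies acid hydrolysis. There is no enzyme here to inhibit, and hot acid cleaves the glycans whether or not fucans are present. It also removes sulfate esters, so I do not need a sulfatase to obtain free mannose. An anion exchange step would actually discard some of the mannose-containing polymers that she wants counted.

I will therefore use the concentrates as they are. I will hydrolyse the replicates and the blank together, carrying mannose standards through the same treatment to allow for losses. After subtracting the blank, I will divide the mannose mass in each whole concentrate by its starting culture volume and compare the two cultures. I will label the result as polymer-bound mannose, which answers her question without assigning the sugar to any particular mannan.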